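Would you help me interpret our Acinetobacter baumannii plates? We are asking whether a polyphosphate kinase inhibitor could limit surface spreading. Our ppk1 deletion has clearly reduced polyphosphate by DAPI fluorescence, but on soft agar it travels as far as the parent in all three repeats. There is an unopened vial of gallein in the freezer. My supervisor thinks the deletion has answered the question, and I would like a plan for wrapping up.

The standard reasoning says that less product with unchanged motility eliminates the target, but it overlooks a second PPK1. Removing PPK1B lowers polyphosphate and spares spreading. Removing the less active PPK1A hardly changes the pool, yet impairs spreading and biofilm.

Start by finding both genes, and PPK2, through a protein similarity search of your strain. Establish which you deleted, then assay a mutant of each PPK1, even if its DAPI signal is normal. Use opaque cells with matching passage histories. If both mutants spread normally, test the double mutant.

Gallein inhibits both PPK1s and PPK2. Include 100 micromolar in a dose series, and choose a concentration that leaves growth unaffected. Plate every strain with gallein or vehicle, then fit distance = genotype + treatment + genotype × treatment, with Tukey comparisons. If PPK1A is responsible, its mutant should match the treated parent without further decline, while the PPK1B mutant still responds. Make sure smaller distances would be measurable, and confirm by complementation.

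Duplicate PPK1s seem rare and reports from other labs are mixed, so treat this as a prediction to check on your plates.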